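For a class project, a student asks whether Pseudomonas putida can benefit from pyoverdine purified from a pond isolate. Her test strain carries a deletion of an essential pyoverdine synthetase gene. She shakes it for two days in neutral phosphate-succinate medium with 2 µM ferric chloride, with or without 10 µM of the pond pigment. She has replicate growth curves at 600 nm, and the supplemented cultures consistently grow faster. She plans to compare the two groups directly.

In cultures that can make pyoverdine, the iron salt helps determine how much the untreated control produces, and hence what a supplement appears to do.

**1. When does this make a ferric chloride control misleading?**

It misleads when the question is whether added pyoverdine induces synthesis. In aerated, neutral phosphate, the ferric control already produces heavily, so a supplement that delivers iron can seem inhibitory. Such a test calls for pyoverdine followed by fresh 2 µM ferrous sulfate, with a check that the control stays repressed.

**2. Can that reversal occur in her cultures?**

It cannot, because the deletion prevents pyoverdine synthesis with either salt. There is no background production for the supplement to lower, and her readout is growth. Poorly available ferric iron suits her question, since it gives a usable siderophore something to improve.

**3. How should she analyze the curves?**

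She should proceed as planned. For each culture, she fits the slope of ln(OD600) against time during exponential growth, then compares group means with their uncertainty. Reliably faster growth supports the conclusion that her strain can use the pond pyoverdine.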